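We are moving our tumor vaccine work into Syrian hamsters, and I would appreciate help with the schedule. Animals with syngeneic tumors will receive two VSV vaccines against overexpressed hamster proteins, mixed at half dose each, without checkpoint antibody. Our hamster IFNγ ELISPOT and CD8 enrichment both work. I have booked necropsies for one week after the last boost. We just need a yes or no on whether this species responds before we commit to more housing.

Book the main necropsy for about 30 days after the boost, and move the early one to day 10. In mice, CD8 responses to a VSV-delivered self-antigen can emerge while antiviral responses are waning, particularly at split doses. An early "no" could thus end a workable project. The mouse evidence is slight and may not transfer, so let your two dates test it.

Assign animals now, vaccinate early enough that controls should survive, and track deaths, because survivors can exaggerate late responses. Include irrelevant-antigen vector at the same total dose on each date.

Stimulate CD8 cells with the tumor, an unrelated tumor, each protein's peptides and a viral peptide. Use the same cells per well both times, with an extra, lighter plating late. Report (stimulated − unstimulated spots) × 10^6 / CD8 cells plated.

Answer yes if antigen-specific counts exceed the controls harvested with them. Before answering no, try each vaccine alone at full dose with a late readout, and follow any upward drift for longer. A yes will not establish tumor protection.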